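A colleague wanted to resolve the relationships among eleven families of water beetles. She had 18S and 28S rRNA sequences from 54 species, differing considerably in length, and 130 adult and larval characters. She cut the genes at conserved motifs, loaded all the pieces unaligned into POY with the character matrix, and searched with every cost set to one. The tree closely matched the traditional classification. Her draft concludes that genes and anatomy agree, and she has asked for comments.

The agreement may have been produced by the analysis. POY chooses the alignment and tree together, so nucleotides in unaligned fragments can shift to suit the tree that morphology favors. Real conflict then disappears, even under equal costs. Unrelated beetles may also group by sequence length.

I would rerun it as follows, spending most effort on the first four steps.

1. Align to secondary-structure templates within families, then across them. Fold unclear regions with Mfold or RNAalifold, and confirm stems by compensatory substitutions.
2. Fix every region that aligns confidently across all species, usually most sites. Keep its gaps and load it as prealigned, with equal costs and gaps as a fifth state.
3. Load each ambiguous loop, length-variable stem or slipped pairing as its own unaligned fragment. Merge variable stem tips with their terminal loops.
4. Score each helix's presence or absence as one character. Separate alternative structures and insertions in different helices, and exclude nucleotides of novel helices without counterparts.
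5. Add morphology at weight one and search everything together.
6. If comparing cost schemes, vary sequence costs only in ambiguous regions. Weight morphology by molecular tree length under that scheme divided by molecular length under equal costs. Choose the scheme minimizing (combined length − sum of separate partition lengths) / combined length.
7. Report Bremer support, since resampling whole fragments is not comparable with resampling sites. Neither captures alignment uncertainty.

Before claiming agreement, she should analyze fixed sites, all molecules and morphology separately, compare her original run, and try another morphological matrix if available. Strong molecular clades that vanish as implied alignments change are the warning sign. Her original tree may be shorter simply because its alignment was freer.

The evidence for this procedure is limited and concerns stability rather than accuracy. Structural mistakes become fixed, and morphology can still influence the ambiguous regions.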